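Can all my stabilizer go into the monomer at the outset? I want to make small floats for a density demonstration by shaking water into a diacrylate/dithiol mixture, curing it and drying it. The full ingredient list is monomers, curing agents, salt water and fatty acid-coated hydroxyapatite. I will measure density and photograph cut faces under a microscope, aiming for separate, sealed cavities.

A quick answer telling you to hold some stabilizer back would confuse your formulation with one that contains both particles and surfactant. In those acrylate/thiol mixtures, introducing surfactant just ahead of the final water portion gives a stable emulsion, whereas, on preliminary evidence, including it from the start does not. Labs differ in what they find, so people using both stabilizers should compare addition orders themselves.

Your ingredients include no separate surfactant. The fatty acid is a coating already on the mineral, so there is no second addition to schedule. You also want sealed cavities, which is what these particles tend to give on their own.

Proceed in the ordinary way. Disperse the powder throughout the monomer, then shake in the salt water in portions. Check that the emulsion holds together, cure it, and dry it to constant mass so that trapped water does not inflate your density readings. Inspect the cut faces as you intended.

Yes, put all the hydroxyapatite in before the water.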